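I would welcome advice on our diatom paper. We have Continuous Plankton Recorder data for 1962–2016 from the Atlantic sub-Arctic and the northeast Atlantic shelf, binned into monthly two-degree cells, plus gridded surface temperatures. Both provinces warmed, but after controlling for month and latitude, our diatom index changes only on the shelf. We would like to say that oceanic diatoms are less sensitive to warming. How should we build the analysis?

Recorder samples accumulate wherever participating ships happen to sail, so different decades can represent different waters. In the sub-Arctic, expect that sampled temperatures may show no rise even after your adjustments. Shelf samples are likelier to track their province, although that expectation rests on limited evidence. Your apparently insensitive diatoms may therefore come from a record containing no warming.

1. Trim areas that are largely ice-covered or remote from routes, and narrow your claims accordingly.
2. For each province, extract the full temperature grid and the subset matching your diatom bins, keeping your analysis weights for that subset.
3. Run temperature = month effect + a × centered latitude + b × year + error on each. Comparing b and its interval between subset and grid is the decisive step. A constant temperature offset does not spoil a trend.
4. Investigate any mismatch by refitting on cells sampled throughout the period and plotting tow longitude over time.

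If the sub-Arctic slopes still disagree, drop the sensitivity claim and report that you detected no diatom trend at the sampled locations.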